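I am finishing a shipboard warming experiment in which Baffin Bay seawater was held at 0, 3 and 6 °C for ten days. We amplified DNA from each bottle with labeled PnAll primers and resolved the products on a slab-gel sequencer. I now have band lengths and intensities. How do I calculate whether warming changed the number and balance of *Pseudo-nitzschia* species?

Identify the bands first. PnAll also amplifies the common Arctic diatom *Fragilariopsis oceanica* at 190 bp. If warming suppresses it, counting every band would suggest that one *Pseudo-nitzschia* species vanished while the others gained.

Sequence representative products to calibrate the gel and verify local identities. For each bottle, count confirmed *Pseudo-nitzschia* species and divide each one's intensity by their combined intensity. List *F. oceanica* and unidentified bands separately, since the latter may also be other polar genera. Retest the temperature effect with unidentified bands included, and sequence any that change it.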